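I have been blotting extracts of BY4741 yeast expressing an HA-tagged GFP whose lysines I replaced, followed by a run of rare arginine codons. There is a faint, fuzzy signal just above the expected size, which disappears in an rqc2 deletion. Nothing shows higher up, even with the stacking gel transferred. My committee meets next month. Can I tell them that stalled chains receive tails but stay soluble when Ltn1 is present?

Not yet. Lysine-free GFP accumulates poorly, and this reporter can acquire tails without revealing aggregates in ordinary extracts. Switch to HA-tagged Protein A ZZ, which stays abundant with every lysine changed to arginine. Stall it by placing a hammerhead ribozyme downstream with no intervening stop codon. First confirm that stop-codon controls with and without lysines give similar bands. Then blot gently cleared lysate and look for a much slower, RQC2-dependent smear. Make both changes together, because the evidence is qualitative and does not separate the carrier's effect from the stall's.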